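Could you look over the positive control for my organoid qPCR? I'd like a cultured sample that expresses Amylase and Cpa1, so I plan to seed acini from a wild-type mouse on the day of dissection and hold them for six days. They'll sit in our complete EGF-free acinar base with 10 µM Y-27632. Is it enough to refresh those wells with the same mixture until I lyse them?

It is. Timing becomes critical in expanded mouse acinar organoids given 10 µM dexamethasone and 0.2 µM picropodophyllin, which miss their large late gain in enzyme mRNA if treatment runs for eight days instead of stopping at four. Acini seeded on dissection day need no such induction, and your mixture sustains their identity beyond the six days you require. Set aside some starting material for comparison, refresh the control wells with all supplements unchanged, and lyse them on day 6.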